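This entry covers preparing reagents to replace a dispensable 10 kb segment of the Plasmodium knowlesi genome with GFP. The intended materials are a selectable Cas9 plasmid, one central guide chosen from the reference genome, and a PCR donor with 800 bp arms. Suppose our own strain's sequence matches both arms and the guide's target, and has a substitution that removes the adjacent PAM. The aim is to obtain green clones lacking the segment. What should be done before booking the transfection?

1. Choose another guide near the middle of the segment, confirming its target and PAM in our strain's sequence. Cas9 needs the PAM to cut, and no arm length can make it cut at the original site.
2. Leave the donor as it is. Arm length is the thing to fix when a working guide cuts kilobases from short arms. In P. knowlesi, that distance gradually lowers the edited share of survivors, and going from 400 to 800 bp recovers much of it. Here the fault is the absence of a cut, and the arms already suit the distance.
3. Check that the new target is unique in the genome and absent from the donor, so that Cas9 cuts only the unedited locus.
4. Transfect, select and wait for regrowth before counting green parasites, because unintegrated donor can give an early signal.
5. Clone and genotype for both integration and loss of the segment, since distant arms leave a mixed population.

Order the replacement guide now, and book the transfection once its plasmid is ready.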